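Dear colleague,

Whatever we call "off" may retain enough activity to matter. Yeast carrying a potent enzyme under a sugar-controlled promoter can grow poorly even on the repressing sugar. The promoter probably lets a little through, so the supposed baseline plate is really a low-expression experiment.

Likewise, an inhibitor that silences SMAD1/5 signalling from the growth factor BMP only dampens the same signal from TGF-β, possibly because a neighbouring receptor steps in. The mechanism differs, but again the "blocked" condition contains activity.

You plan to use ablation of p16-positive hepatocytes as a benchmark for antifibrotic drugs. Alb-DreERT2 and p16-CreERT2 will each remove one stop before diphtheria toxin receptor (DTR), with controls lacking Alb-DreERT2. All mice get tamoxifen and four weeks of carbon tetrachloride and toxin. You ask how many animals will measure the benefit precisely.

Your groups rely unequally on a genetic off switch, and any seepage through it creates a bias that replication cannot shrink. Like the yeast promoter, the lone stop left by Alb-DreERT2 probably leaks, exposing an entire lineage to toxin injury. The resulting fibrosis would understate your benchmark and flatter the drugs.

Before counting animals, change your single control to Alb-DreERT2 plus DTR, without p16-CreERT2, given both tamoxifen and toxin. Pilot that genotype for four weeks without carbon tetrachloride, with and without toxin, to gauge background damage. Then calculate group sizes from its variability under the complete injury schedule.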